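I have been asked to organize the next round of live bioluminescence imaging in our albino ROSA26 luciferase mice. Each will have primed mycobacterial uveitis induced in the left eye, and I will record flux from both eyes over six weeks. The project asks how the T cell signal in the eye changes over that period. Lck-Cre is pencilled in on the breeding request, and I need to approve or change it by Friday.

Is there any reason to distrust a driver picked to match the cell? In this model there is one case I need to remember. For the acute neutrophil-rich influx, S100A8-Cre fails to give dependable contrast between the eyes of living mice, and the broader LysM-Cre is the practical choice.

My target, though, is T cells. Lineage matching works for lymphocytes in this very model, with Lck-Cre for T cells and Cd19-Cre for B cells. Changing to LysM-Cre would give me a myeloid time course, which would not answer the project's question.

So the ordinary design stands. I will leave the right eyes uninjected and include primed shams given 1 µl of PBS into the vitreous. After a baseline session, I will image through the six weeks with the same luciferin timing each visit. I will express each eye relative to head fur, take left minus right, and report a relative T cell signal without turning it into cell counts. I am approving the Lck-Cre request as written.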